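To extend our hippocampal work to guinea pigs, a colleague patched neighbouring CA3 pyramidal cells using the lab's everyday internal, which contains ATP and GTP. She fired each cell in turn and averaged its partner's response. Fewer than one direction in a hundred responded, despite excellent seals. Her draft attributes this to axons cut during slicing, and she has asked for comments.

Reading the hit rate as surviving connectivity is customary, but it assumes that patching leaves synapses working. Nucleotides spilled during approach may suppress them, however good the seals. Rat CA3 can appear about 1% connected with standard pipettes and about 4% without nucleotides. That evidence is limited and may not transfer to guinea pigs. Before blaming the blade, she should alternate standard and ATP/GTP-free internals across matched slices, testing roughly 500 directions each, and compare the fractions connected. Until then, her draft should report only a detection rate and the solution used.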